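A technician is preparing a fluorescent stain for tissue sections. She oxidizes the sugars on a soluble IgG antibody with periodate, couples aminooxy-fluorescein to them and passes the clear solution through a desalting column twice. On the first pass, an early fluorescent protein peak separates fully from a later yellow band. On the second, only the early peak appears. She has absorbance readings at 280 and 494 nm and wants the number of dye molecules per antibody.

**1. Start by identifying what carries the label, since that decides the cleanup. What is it here?**

It is a dissolved antibody. Small dye molecules separate readily from it by size, and the well-resolved column peaks show the expected separation.

**2. When would the same coupling chemistry need more than an aqueous cleanup?**

It would if the carrier were non-crosslinked agarose, which can hold unreacted dye through weeks of washing. That polymer should be dissolved in DMSO, precipitated with acetone, soaked in acetone overnight and checked for fluorescence recovery after bleaching a recast gel. Her product contains no agarose to hold dye back, and those solvents could denature the antibody. Desalting is appropriate.

**3. How should she obtain her answer?**

She can use the standard calculation. For a 1 cm path, the molar dye concentration is A₄₉₄/ε, and the molar IgG concentration is (A₂₈₀ − CF × A₄₉₄)/210,000. The dye supplier gives the extinction coefficient ε, the correction factor CF and the pH at which they apply. Dividing the first concentration by the second gives the dyes per antibody.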